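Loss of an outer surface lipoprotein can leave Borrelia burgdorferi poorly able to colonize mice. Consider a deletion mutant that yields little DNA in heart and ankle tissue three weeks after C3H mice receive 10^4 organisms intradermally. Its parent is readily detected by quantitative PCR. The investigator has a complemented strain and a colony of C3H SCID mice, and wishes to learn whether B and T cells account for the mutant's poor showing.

The SCID comparison should include 10^3 organisms alongside 10^4 for both strains. At the higher dose, a poor colonizer may catch up and appear rescued by the absence of immunity. One tenfold reduction can turn apparent equality into a gap of one or two orders of magnitude. This effect is thinly documented, and saturation of tissues is only its presumed cause, which makes a local pilot essential.

Carry forward a dose giving strain separation and consistent parental burdens comfortably above the PCR limit. Repeat with parent, mutant and complement in approximately ten fresh mice each. Present the uninformative doses too.

Express attenuation as the parent's mean log10 burden minus the mutant's, treating it as a minimum when the mutant is undetectable. Compare attenuation between hosts only at shared doses, using an interaction test. In normal mice, also examine inoculated skin on day three and serum later.

Attenuation in SCID mice indicates a function such as attachment or innate resistance, while leaving adaptive evasion possible. Matching burdens at 10^4 alone settle nothing.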